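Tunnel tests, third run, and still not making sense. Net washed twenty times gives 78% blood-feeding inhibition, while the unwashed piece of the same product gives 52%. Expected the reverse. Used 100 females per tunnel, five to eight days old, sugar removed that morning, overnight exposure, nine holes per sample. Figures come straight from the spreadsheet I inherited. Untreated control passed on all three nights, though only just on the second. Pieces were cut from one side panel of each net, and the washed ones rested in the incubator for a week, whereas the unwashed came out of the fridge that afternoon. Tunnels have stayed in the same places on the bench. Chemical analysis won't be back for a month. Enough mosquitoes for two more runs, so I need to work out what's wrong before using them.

My best bet is the unequal storage. A warm week lets insecticide migrate back to the fibre surface, particularly in incorporated nets, while the refrigerated pieces had no such conditioning. Rule out the spreadsheet first, though, since that costs no mosquitoes. I would work in this order.

1. Recalculate each night by hand. Inhibition is 100 × (1 − treated proportion fed / control proportion fed), using that night's control and all females, alive or dead. If the sheet omits the subtraction, your real figures are 22% washed and 48% unwashed, the expected order. See whether the reversal survives dropping night two, and compare mortality and passage too.

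2. Check the labels against the cutting and washing records, since a swap would explain everything.

3. Condition all pieces alike. Give them a week in the same incubator at your usual setting, typically 30°C, wrapped separately in foil, then a few hours in the test room. Time this so your females are still five to eight days old.

4. Break the link between treatment and position. Light, draughts or residue could bias one tunnel every night, so clean them all, move the treatments and randomise the bait animals.

5. Cut extra pieces from other panels, and ideally another unwashed net, since loading varies. Condition them with the rest, and check that all holes are 1 cm across and the frames seal.

Use the first run for the original pieces, conditioned and with positions swapped, plus the control. If the expected order returns, storage or position was responsible, and a second run in the original positions will separate them: a reversal that comes back points to position. If the washed piece still wins, use the second run for the new pieces.

If those agree too, report the result and await the chemistry, keeping the tested pieces. That analysis measures total insecticide, so a washed net could contain less yet have more available at its surface.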